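Live imaging of Golgi export is meant to show which factors help proteins leave. Yet cells without the sorting factor AP-1 can empty the Golgi at normal speed, because cargo escapes in tubules that depend on microtubules. The defect emerges when microtubules are disrupted as well.

Plate feeding tests ask whether bacteria need a receptor to obtain iron from the protein transferrin. Under mild iron restriction, receptor mutants still grow, probably on released iron, and stop when free iron is restricted more tightly. In each case, a bypass keeps the measured process running.

**Exercise**

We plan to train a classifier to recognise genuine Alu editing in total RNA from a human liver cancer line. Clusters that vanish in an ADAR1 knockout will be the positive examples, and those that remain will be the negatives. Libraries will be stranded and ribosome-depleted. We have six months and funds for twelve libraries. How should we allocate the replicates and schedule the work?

**Solution**

Before dividing the libraries, notice that the labels presume there is no bypass. ADAR1 occupies the position of AP-1 or the receptor, while ADAR2 offers another way to the same edit. Six replicates per genotype would merely mislabel real clusters more reproducibly, and the classifier could learn to reject intronic editing.

Cells without ADAR1 are not necessarily without editing. ADAR2 can sustain nearly half of the clustered Alu signal, mostly in introns, even outside the nervous system. Not every lab finds this, so the design must measure it.

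Spend the first months making and verifying an ADAR1/ADAR2 double knockout. Then prepare four libraries each from wild-type, single and double knockout cells, side by side. Discover clusters in the pooled wild type and recount them in all three. Positives should lose at least 85% of their editing in the double knockout, and negatives should be essentially unchanged there. Exclude intermediate and poorly covered clusters from training. Use the single knockout solely to find how much editing in this line needs ADAR1.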